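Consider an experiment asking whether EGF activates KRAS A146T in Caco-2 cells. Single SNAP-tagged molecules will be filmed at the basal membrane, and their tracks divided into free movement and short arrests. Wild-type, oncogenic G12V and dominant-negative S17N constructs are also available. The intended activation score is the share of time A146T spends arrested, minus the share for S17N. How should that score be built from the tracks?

Before subtracting S17N, measure it against starved, unstimulated wild-type. The need for this follows from what a track records.

Each track contains positions and times, with no direct information about the bound nucleotide. For one cell, define F as total arrested time divided by total tracked time. Every arrest raises F, whether or not the molecule is signaling.

Among wild-type and oncogenic KRAS, F broadly rises with activation. Let W be its value for resting wild-type, and write the test protein's value as W + A, where A is the increase we want. Write the control's value as W + E, where E is any excess trapping of its own. The proposed score is then:

(W + A) − (W + E) = A − E.

This recovers A only when E is small. In SW48 cells responding to EGF, S17N spends more time trapped than even oncogenic KRAS, so E exceeds A and an active protein scores below zero. Agreement between laboratories is incomplete, and E in Caco-2 cells could be large or negligible.

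To estimate it, express S17N, wild-type and G12V at matched levels alongside A146T. Serum-starve for 1 hour, then film about 20 cells per construct before and 3.5 minutes after adding 10 nM EGF. Calculate F per cell, and subtract the unstimulated wild-type mean from the S17N mean at each time.

If E is clearly positive, W offers a usable baseline. Starved wild-type under 100 nM cetuximab, started 12 hours before imaging and maintained throughout, also gives low activity and low trapping. In that event, score A146T against one of these wild-type references and confirm its activation by pulling down the GTP-bound protein.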